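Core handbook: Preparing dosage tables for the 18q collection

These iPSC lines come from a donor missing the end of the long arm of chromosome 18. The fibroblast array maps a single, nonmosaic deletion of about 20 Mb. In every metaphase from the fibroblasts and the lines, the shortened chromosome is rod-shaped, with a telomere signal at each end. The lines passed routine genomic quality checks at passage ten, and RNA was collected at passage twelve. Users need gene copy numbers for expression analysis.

Use the donor's breakpoints for these lines. Donor labels become unreliable when a deletion lies on a ring chromosome, because exchanges between circular sister chromatids can create structures that break or get lost in mitosis. Such lines need an array from each harvest studied. The chromosome here is a rod with two telomeres, so that mechanism does not apply and ordinary annotation is appropriate.

1. **Confirm sample identity.** Match each line and RNA sample to the donor using the existing quality records, because a sample swap would invalidate every label.
2. **Read the karyotype report.** Check that it lists the expected shortened chromosome 18 and no additional abnormality. Banding confirms that this large deletion is present, while the donor array supplies its finer boundaries.
3. **Put the coordinates on one genome build.** Clinical arrays and RNA-seq annotations often use different builds, which can shift genes to the wrong side of a breakpoint.
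4. **Assign one copy to genes wholly inside the deletion.** The donor's deletion is nonmosaic, and a simple deletion on a linear chromosome is normally passed unchanged to daughter cells.
5. **Assign two copies to the other chromosome 18 genes.** Flag any gene that crosses the breakpoint or falls between the last normal probe and the first deleted one, since it may be partly deleted.
6. **Keep the normal monitoring schedule.** Any iPSC line can acquire changes such as trisomy 12. The recent checks address that general risk, and this deletion gives no reason to add an array at every harvest.
7. **Fix the labels before examining expression.** A one-copy gene need not show exactly half the control level, and relabeling it from its RNA would bias the analysis.

Save the table with the array identifier, genome build and passage number, then proceed with the expression comparison.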